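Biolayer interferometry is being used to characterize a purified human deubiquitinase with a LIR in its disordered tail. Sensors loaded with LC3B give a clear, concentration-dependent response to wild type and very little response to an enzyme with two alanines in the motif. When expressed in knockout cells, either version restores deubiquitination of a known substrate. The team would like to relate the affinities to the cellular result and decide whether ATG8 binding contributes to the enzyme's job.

Declaring ATG8 binding dispensable would mistake one weakened affinity for the loss of six. Suppose the paralogs compete for one site, each with free concentration Aᵢ and dissociation constant Kᵢ. Each complex is present at Aᵢ/Kᵢ times the free enzyme concentration, so

bound fraction = Q/(1 + Q), where Q = Σ(Aᵢ/Kᵢ).

The sensor reports on only one term. If the others keep Q well above 1, most enzyme remains bound and rescue can look normal. An informative mutant must therefore raise every relevant K substantially.

Purify a deletion of the core and C-terminal flank, about −1 through +8 relative to the aromatic residue, alongside the alanine variant. Titrate both and wild type over LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2, subtracting reference sensors. Require K(mutant)/K(wild type) to be large for every wild-type partner, preferring the substitutions if they qualify. Then compare rescue by both mutants.

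Evidence for this deletion is limited to one protein. Verify normal catalysis, abundance, localization and turnover, and cross-check by depleting individual paralogs.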